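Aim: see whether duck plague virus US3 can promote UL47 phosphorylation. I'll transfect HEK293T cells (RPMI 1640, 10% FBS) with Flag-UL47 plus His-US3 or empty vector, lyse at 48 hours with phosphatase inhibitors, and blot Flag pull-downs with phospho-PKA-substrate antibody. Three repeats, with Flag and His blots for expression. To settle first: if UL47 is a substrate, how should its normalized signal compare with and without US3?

Let's follow the phosphate. US3 transfers it from ATP to UL47, and because US3 kinases favour arginine-rich, PKA-like sites, we have a suitable antibody. Cellular kinases may label those sites too, but they would have to nearly saturate them to hide the effect, which is unlikely with overexpressed UL47 in unstimulated cells.

At lysis, the inhibitors preserve the phosphate. Some UL47 may stay in the nuclear pellet, but we would have to lose the phosphorylated form very selectively to erase the difference. The Flag pull-down then leaves most phosphorylated host proteins behind, and any accompanying US3 runs well below UL47. Dividing by the Flag band from the same pull-down corrects for expression and recovery.

Could human cells mislead us? We supply both viral proteins, and US3 should not need a duck-specific partner to be active. Our aim is to learn whether it can promote phosphorylation, so what happens during duck infection is a separate question.

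If UL47 is a substrate, we should see a higher phospho-signal per unit of Flag-UL47 with US3, against a weak or absent signal with empty vector. That would show that US3 promotes UL47 phosphorylation in these cells, though proving direct transfer would take purified proteins.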